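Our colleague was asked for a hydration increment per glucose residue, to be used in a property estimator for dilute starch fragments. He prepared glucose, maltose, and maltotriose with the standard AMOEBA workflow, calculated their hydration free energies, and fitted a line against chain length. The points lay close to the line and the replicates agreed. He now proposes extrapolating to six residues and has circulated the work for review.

A good linear fit cannot reveal an error that also grows linearly, and this workflow probably contains one. It normally multiplies hydroxyl oxygen quadrupoles by 0.7, an adjustment meant for small alcohols. In glucose chains, the weakened hydrogen bonds cost about 3 kcal/mol for each added residue. That bias goes straight into his slope, and the six-residue prediction could be around 20 kcal/mol insufficiently negative.

He should compare his parameters with the unscaled multipoles. If the factor is present, he should divide every component of the affected quadrupoles by 0.7 and introduce no scaling on hydrogens. He should then repeat all three solutes in triplicate and refit.

Glucose, weighted 36% α and 64% β, should land near −26 kcal/mol. Its experimental reference is uncertain, so he should also confirm roughly 11 hydrogen bonds to water, counted within 3.5 Å and above 145°.

Before extrapolating, he needs to check the α1→4 torsions against NMR, because full quadrupoles leave them displaced. The revised model belongs below about 0.5 mol/kg and gives poorer diffusion in syrups.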